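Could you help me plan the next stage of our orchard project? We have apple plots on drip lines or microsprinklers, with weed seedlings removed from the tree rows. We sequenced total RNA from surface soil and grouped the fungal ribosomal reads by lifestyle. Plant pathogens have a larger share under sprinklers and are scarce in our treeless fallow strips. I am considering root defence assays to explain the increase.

Hold the assays until you know which plant these fungi use. RNA profiles inherit the same broad labels as DNA surveys, so a moss parasite counts towards your total. Sprinklers can favour moss, which seedling removal leaves in place. Your fallow strips differ in shade and moisture, so scarcity there does not establish apple as the host.

1. Score moss, liverwort and weed cover in all plots, including the fallow.

2. Divide each taxon's sprinkler-minus-drip difference in mean share by the difference for all pathogens.

3. Verify the top contributors' identities and published hosts. Ribosomal reads may need ITS follow-up for this.

4. Most importantly, rerun your model without the leading taxon, then without specialists on other plants, and show all the estimates together.

If apple pathogens carry the increase, even a single one, your assays are reasonable. If a moss specialist carries it, report that fungus's response. Evidence for the moss explanation is limited, so test it by sequencing moss and apple roots separately and comparing the fungus's share with moss cover.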